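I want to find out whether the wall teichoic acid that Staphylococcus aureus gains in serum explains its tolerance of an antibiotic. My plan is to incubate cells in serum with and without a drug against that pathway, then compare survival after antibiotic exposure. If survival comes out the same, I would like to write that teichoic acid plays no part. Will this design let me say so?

Ordinarily I would choose a drug by its target and read off survival, but knowing the target doesn't tell me whether the polymer stayed down. USA300 roughly doubles its wall teichoic acid (WTA) during 16 hours in human serum without dividing. Targocil at 128 µg/ml leaves the D-alanylated polymer above the broth level, for reasons unknown.

For that system I should use tarocin A1 at 64 µg/ml or tunicamycin at 128 µg/ml throughout, ideally in parallel cultures, since either prevents the whole rise.

I also need to see the block in my own cells. I'll extract equal cell numbers from starting broth, serum alone and each drug culture, including tarocin A1. Then I'll run a 20% native polyacrylamide gel, stain with 1 mg/ml alcian blue and measure D-alanine enzymatically. Provided serum raises WTA, (drug − broth)/(serum − broth) gives the share of the rise left. It should be near zero, with viable counts intact.

Even then, “plays no part” goes too far, because the cells keep their starting WTA. If the block passes and survival is unchanged, I'll write that the tolerance does not require the extra WTA.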